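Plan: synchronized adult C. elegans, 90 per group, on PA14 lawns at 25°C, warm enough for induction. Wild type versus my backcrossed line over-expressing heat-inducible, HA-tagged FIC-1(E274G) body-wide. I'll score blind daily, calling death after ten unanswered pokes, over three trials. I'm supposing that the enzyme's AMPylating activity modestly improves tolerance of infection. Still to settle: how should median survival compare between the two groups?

At 25°C, PA14 typically kills wild-type adults over roughly two to four days. The transgene is induced during that window, so better tolerance should delay death, even with an unchanged bacterial load.

Only the transgenic worms pay the cost of making an extra tagged protein. Could that cancel the benefit? It would have to cut survival appreciably within those few days. However, 25°C is a mild induction, HA adds only nine residues, and one extra protein should take a small share of total synthesis. Such a cost is unlikely to rival the infection as a cause of death, and it would work against a survival advantage, so it could not create one.

I'll compare Kaplan–Meier curves by log-rank test, stratified by trial. Daily scoring may put both medians on the same day, making the full curves the more sensitive readout.

If the supposition is right, median survival should be modestly longer in the FIC-1(E274G) line than in wild type, with its curve shifted slightly to the right.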